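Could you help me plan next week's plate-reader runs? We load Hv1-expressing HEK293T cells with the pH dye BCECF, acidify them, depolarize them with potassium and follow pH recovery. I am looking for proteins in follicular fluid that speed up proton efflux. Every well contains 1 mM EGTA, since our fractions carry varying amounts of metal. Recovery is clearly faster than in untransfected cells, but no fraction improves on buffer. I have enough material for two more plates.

Adding EGTA everywhere is the customary way to even out metals, but it shifts Hv1 opening roughly 40 mV negative in these cells and can conceal activators. Dialyze the fractions into chelator-free assay buffer. On the first plate, run buffer, albumin and each fraction with and without EGTA at equal pH, and pick hits from the chelator-free wells. On the second, compare hits on wild type and the weakly zinc-binding H140A mutant. Follow up with a binding assay, because activity lost in EGTA could reflect either metal removal or saturated gating.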